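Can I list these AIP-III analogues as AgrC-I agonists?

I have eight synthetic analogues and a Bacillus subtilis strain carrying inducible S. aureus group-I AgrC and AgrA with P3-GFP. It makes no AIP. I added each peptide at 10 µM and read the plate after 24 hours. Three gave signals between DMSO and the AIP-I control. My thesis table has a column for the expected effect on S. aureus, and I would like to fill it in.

Test all eight together with AIP-I before filling in that column, especially the three apparent agonists. Hold AIP-I at a concentration just below saturation, titrate each analogue, and compare with AIP-I alone. Anything that raises fluorescence by itself but lowers it in the mixture is a partial agonist in your strain and may be an inhibitor in S. aureus.

Your parent peptide shows why. AIP-III inhibits group-I S. aureus, yet alone it can give roughly 70% of the cognate response in B. subtilis. Include it as a control, along with AIP-II, which tends to fall below vehicle.

Using blank-corrected fluorescence per OD600 as F, report activation as (F_sample − F_DMSO)/(F_cognate − F_DMSO), with saturating AIP-I as the cognate control. Keep negative values. Basal AgrA activity may leave only a twofold window, so rank by full dose curves and do not assume the sizes carry over.

Head the column "Effect in B. subtilis" until an S. aureus reporter confirms each direction, even for analogues that fail to compete.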